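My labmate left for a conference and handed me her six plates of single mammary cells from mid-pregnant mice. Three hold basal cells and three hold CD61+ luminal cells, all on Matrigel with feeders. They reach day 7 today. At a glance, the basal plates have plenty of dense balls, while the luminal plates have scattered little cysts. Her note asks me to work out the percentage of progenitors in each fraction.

A quick organoid tally could make luminal progenitors look scarce simply because their clones stay tiny. I might lose around half, though I must measure that for pregnant tissue myself.

So after recording what I see, I will dissociate each well, blank-looking ones included, and give it its own secondary colony culture. Anything small or invisible goes in whole. The share of wells producing epithelial colonies will be my frequency. Each positive well's colony count, divided by the fraction I plated, will be its output. She will get those as two separate results.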